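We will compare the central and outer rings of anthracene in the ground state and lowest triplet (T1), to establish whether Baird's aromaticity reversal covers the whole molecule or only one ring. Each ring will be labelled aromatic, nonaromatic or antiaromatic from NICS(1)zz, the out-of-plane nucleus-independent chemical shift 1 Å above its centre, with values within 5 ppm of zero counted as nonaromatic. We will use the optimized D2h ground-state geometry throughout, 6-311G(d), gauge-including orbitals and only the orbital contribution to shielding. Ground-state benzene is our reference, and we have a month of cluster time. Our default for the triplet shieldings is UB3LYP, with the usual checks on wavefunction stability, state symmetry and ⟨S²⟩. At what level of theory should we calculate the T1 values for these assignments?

Let's see what could actually move a ring across one of your 5 ppm boundaries. The fixed geometry makes this a vertical triplet, which is a legitimate way to isolate the electronic change. Gauge-including orbitals deal with the origin, and keeping only the orbital term removes the spin contributions you don't want. The basis is modest, but I'd expect its error to be smaller than that of the electronic method.

Now, UB3LYP. T1 is mainly a HOMO-to-LUMO excitation, so a single determinant should give a reasonable energy and spin density, and your checks will probably pass. But the functional also sets the magnetic response, which those checks don't validate. Paratropic currents come from field-induced mixing of occupied and empty orbitals, and grow as the gaps shrink. Promoting that electron opens low-lying transitions into the vacated orbital and out of the newly filled one. With only 20% exact exchange, B3LYP risks making that mixing too easy, and it treats the other contributing π configurations only indirectly. So a stable, nearly spin-pure solution could still exaggerate antiaromaticity.

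Would that change a label? For a strongly paratropic ring, perhaps not. But anthracene's triplet has its largest spin density at carbons 9 and 10, leaving the outer rings partly benzenoid. Their NICS could be a small balance of opposing contributions, including the central ring's field. An error of several ppm could then turn a one-ring reversal into a whole-molecule one. Ground-state benzene won't expose that, since it has a large gap and no comparable paratropic response.

We could try other functionals, but disagreement wouldn't tell us which to trust, and more exact exchange brings more spin contamination. What about treating the π system explicitly? Fourteen electrons in fourteen orbitals gives about five million triplet configuration functions before symmetry. That should fit within a month for one geometry and two distinct probe points, and Dalton can calculate the shieldings. It omits most dynamic correlation, so it isn't exact, but it is spin-pure and lets all the valence π configurations respond.

I'd use state-specific CASSCF(14,14)-GIAO/6-311G(d) for T1, with ground-state anthracene and benzene treated at the matching full-π level. If a ring lands within a few ppm of a boundary, report its label as borderline.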